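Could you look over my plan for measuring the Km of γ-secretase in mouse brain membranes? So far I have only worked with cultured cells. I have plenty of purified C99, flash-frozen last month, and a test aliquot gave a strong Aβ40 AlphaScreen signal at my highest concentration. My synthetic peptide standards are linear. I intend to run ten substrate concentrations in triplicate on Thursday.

Purify new C99 on Thursday and start the reactions as soon as it is eluted, neutralized and quantified. Month-old aliquots can perform well at saturation while your low concentrations scatter, lag or jump, spoiling Km. The suspected cause is Aβ aggregates bridging the beads, which your synthetic standards would miss. The evidence comes from one laboratory, so check your own samples by serially diluting low-substrate brain reactions. Calculated Aβ times dilution factor should hold steady within replicate error. If no dilution range passes, repeat with another fresh preparation before fitting.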